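Analysts tend to assume that the customary collision energy is a safe choice for breaking peptides into measurable fragments. On a Q Exactive Plus, though, short, doubly charged, arginine-ended peptides usually give their best signal near the lowest setting. They are probably so fragile that additional energy ruins the fragments being counted.

RNA researchers make a similar bet when they add spare capture beads. If transfer RNA is then digested on those beads in a tiny volume, the surplus can sharply depress the signal, perhaps by obstructing digestion or holding on to product. Both cases show an input helping only up to a point.

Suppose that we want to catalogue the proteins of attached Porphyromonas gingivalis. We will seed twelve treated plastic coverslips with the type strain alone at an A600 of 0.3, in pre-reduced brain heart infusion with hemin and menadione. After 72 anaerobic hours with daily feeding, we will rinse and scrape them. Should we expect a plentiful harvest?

Look for an input supplied liberally and never varied, since overshooting its best level lowers the return.

| Case | Input | Useful output | Reason for loss |
|---|---|---|---|
| Peptides | Collision energy | Fragment signal | Probably excess breakage |
| Transfer RNA | Bead mass | Released product | Possibly poor digestion |
| Biofilm | Starting density | Attached cells | Unknown |

The match is one of pattern only, but it warns of a small harvest, in which scarce proteins could be wrongly scored as absent.

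Experience with this organism, though limited and unquantified, agrees: dense inocula can form less biofilm or fail entirely. Seed washed cells at 0.01 instead. With three-quarters of the medium replaced daily, expect a clearly stainable film on day three. Before committing the samples, compare 0.003, 0.01, 0.03, 0.1 and 0.3 in three independent cultures, judging by blank-corrected crystal violet after rinsing. Whenever growth is good but attachment poor, move down in density before moving up.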